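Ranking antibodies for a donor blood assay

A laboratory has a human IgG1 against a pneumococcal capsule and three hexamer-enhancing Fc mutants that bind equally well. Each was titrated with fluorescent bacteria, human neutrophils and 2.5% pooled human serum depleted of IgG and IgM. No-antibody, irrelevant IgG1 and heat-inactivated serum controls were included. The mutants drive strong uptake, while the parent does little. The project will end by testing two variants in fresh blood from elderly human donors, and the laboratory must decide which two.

An Fc mutant's advantage over its parent can depend on the species that supplies the complement. A wild-type human IgG1 that looks nearly inactive in human serum may drive uptake in mouse serum and protect mice. A screen that selects antibodies for mice should therefore include 2.5% serum from the recipient strain, with its own heat-inactivated control.

Here the antibodies are going into human blood. The screen and the final test use complement from the same species, so the existing curves are the right basis for the choice, and mouse serum would add nothing to it.

Check that the negative controls are low and that heating removed the complement-dependent uptake. Choose a level of mean neutrophil fluorescence on the rising part of the mutant curves. For each mutant, divide the parent concentration that gives this level by the mutant concentration that gives it. If the parent never gets there, use its highest tested concentration and report a lower bound. Take the two most potent mutants, confirm them in 5% normal human serum, which contains natural antibodies, and proceed to donor blood.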